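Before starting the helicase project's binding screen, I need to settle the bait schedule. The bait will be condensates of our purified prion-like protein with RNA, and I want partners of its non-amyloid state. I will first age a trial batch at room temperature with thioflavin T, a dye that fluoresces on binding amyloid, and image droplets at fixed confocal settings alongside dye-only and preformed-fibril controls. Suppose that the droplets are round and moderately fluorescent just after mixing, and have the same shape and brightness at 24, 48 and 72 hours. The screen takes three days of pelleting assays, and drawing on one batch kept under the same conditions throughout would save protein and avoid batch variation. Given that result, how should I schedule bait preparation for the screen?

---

A flat signal over 72 hours seems to justify one batch, provided the brightness would have changed had the bait changed. For amyloid to become a pixel value, dye must enter the droplet, reach binding sites, and emit more light than it did before, within the detector's range.

Instrument drift is an unlikely explanation, given fixed settings and your controls, and moderate brightness argues against detector saturation. The fibril control also shows that the dye works. It does not show that the dye can report conversion inside these droplets.

That matters because your droplets glow from the start. Thioflavin T is known to brighten whenever its internal rotation is restricted, which can happen in a viscous condensate or on binding RNA. The dye-only control reproduces neither condition. Your signal could therefore mostly reflect dye held in a dense, RNA-rich phase, masking a growing amyloid fraction or one that stains poorly. Alternatively, amyloid-like structure could have formed before the first image and already reached a plateau. Stable, non-amyloid droplets would look the same as either case.

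Does the round shape settle it? Fibrous outgrowths would have been telling, but a liquid droplet can harden and remain a perfect sphere. Nor would pelleting alert you, since liquid and solid condensates both sediment. You could recover equal amounts of bait each day while offering partners a different surface.

I would not conclude that the droplets have converted, but I am fairly sure these images cannot exclude it, and prion-like condensates commonly mature over hours to days. Most of the batch consistency you want can come from using a single purification.

Freeze that purification as small, single-use aliquots under conditions that keep it soluble. Before screening, confirm that droplets aged for the length of one assay dissolve on dilution or in high salt, leaving little to pellet while preformed fibrils persist, since freshness alone would not exclude immediate conversion. Then assemble fresh bait for each pelleting run and use it at the same short interval after mixing on all three days.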